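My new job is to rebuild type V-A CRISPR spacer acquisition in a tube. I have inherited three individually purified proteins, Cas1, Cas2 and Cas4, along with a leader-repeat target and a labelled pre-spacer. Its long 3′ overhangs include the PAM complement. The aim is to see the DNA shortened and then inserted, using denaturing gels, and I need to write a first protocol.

Trimming has to precede insertion, so what does Cas4 need? Type I habits would have me preassemble it with Cas1. Here, though, Cas1 can abolish its cleavage, whether by binding Cas4 or by covering the DNA. With everything present from the start, I should expect no integration band.

So the nuclease goes in first. I will expose 10 nM pre-spacer to about 5 µM Cas4, with 10 mM MgCl₂ and 1 mM DTT, for 30 minutes at 18 °C. A titration and time course will show where trimmed DNA accumulates without vanishing. Afterwards come 1 µM Cas1, 5–10 µM Cas2 and target, for 30 minutes at 30 °C, followed by EDTA and proteinase K.

The evidence is qualitative and narrow, so I will run all-at-once and no-Cas4 lanes alongside. Pre-trimmed DNA will check the integrase, and a catalytic Cas4 mutant will expose contaminating nucleases. I cannot count on manganese, 37 °C or a plasmid target to rescue simultaneous mixing. My fallback is to co-express and co-purify the three proteins.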